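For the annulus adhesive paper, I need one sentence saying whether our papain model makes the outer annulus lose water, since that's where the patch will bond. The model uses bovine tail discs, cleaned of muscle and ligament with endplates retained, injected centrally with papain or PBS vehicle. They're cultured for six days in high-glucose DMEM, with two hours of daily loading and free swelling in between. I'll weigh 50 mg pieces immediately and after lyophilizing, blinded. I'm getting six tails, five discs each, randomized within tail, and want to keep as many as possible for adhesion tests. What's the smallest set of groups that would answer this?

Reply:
The natural design is papain versus PBS at day six, so it is worth asking whether that pair could give you a false sentence. Your discs have been stripped of surrounding tissue and spend 22 hours a day unloaded in DMEM. Retained endplates restrain axial swelling, but the outer annulus is directly exposed to medium, and two hours of loading is unlikely to reverse its uptake. High glucose adds too little osmotic pressure to help. Both groups may therefore end up wetter than they started, although labs report mixed results on such swelling. Papain discs could read lower than PBS discs while still holding more water than native tissue, and you would report a loss that never happened. Only uncultured tissue can reveal that.

Could you then drop PBS and compare papain with fresh discs alone? That gives the net change, but centrally injected papain acts mainly on the proteoglycan-rich nucleus and inner annulus, and may barely affect the collagenous rim. Any difference there could come entirely from culture, while readers would attribute it to digestion. The vehicle group earns its place.

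Taking a baseline biopsy from each cultured disc would save specimens, but cutting out 50 mg severs the fibres that restrain swelling and changes what you are measuring. Weighing precision is no reason to add discs, since one percentage point of water is about half a milligram, easily resolved on an analytical balance. Your randomization within tails already handles differences between animals.

Use three groups: fresh day-zero, PBS day-six and papain day-six, with one disc per tail in each. That takes 18 discs and leaves 12 for adhesion. Sample the fresh discs at dissection, before any soaking, and take every piece from the same position and depth where the patch will bond. I'm confident you need the fresh group, although swelling remains a likelihood until you measure it. Your sentence can then state whether the model's outer annulus is drier than native tissue and whether papain contributed.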